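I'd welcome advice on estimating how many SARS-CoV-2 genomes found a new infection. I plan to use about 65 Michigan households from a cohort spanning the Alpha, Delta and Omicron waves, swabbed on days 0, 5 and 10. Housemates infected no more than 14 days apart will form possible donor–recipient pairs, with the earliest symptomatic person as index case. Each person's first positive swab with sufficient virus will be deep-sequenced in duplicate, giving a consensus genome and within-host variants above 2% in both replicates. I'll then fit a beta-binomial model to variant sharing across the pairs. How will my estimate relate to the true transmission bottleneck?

The model assumes that each recipient was infected by the assigned donor, but your pairs are defined only by household and timing. Housemates can be infected separately, particularly with a 14-day window during intense community spread such as the Omicron wave. In such a pair, the donor's variants will be missing from the recipient, which the model reads as loss through a narrow bottleneck.

Would a minority of false pairs matter? If the true bottleneck is one or two genomes, they would change little, since real pairs also lose most variants. If it is wider, they could matter considerably. A donor variant at 20% has only about a 1% chance of missing all of 20 founders, so a few such absences pull a pooled estimate down hard. Because many donors will have no usable variants, each informative pair also carries substantial weight.

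Your consensus genomes offer a remedy. Require the same lineage and near-identical sequences, for example no more than one or two differences beyond sites that are variable in the donor. Compare them with local community sequences, since unrelated infections can match early in a wave. Then report estimates with and without doubtful pairs, and check whether a few pairs dominate the fit.

As planned, your estimate will tend to understate the bottleneck, slightly if it is very narrow and possibly severalfold if it is wide. Confirm the pairs genetically before interpreting a small number.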